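In the A7 nucleus of the rat brainstem, putative noradrenergic neurons fire "long" extracellular spikes that overlap ordinary spikes in duration but have a disproportionately late trough. Most lack the notch after the main peak that is typical of noradrenergic cells in another nucleus, the locus coeruleus. Requiring a notch therefore misses most candidates, and a width cutoff mixes the two waveform classes.

A ratio separates these classes because trough time scales with first-phase duration in ordinary spikes, whereas long spikes exceed that proportion. The delay may reflect the ion channels of noradrenergic cells. Some other neurons have long spikes too, so the ratio only flags candidates. Whether it predicts transmitter identity better than width combined with firing pattern isn't established.

Check it on your existing recordings:

1. Filter all spikes identically, average them for each cell, and orient the main peak upward.
2. From a consistent onset, measure the time to the baseline crossing after the peak (D2) and to the following trough (D3). These landmarks are inferred from convention, so check that ordinary spikes give D3/D2 near 1.5. If they don't, revisit your landmarks and filter first.
3. Plot histograms of D3 and D3/D2. Mark cells that look noradrenergic without using waveform. They lie among neurons staining for tyrosine hydroxylase, an enzyme needed to make noradrenaline, and fire regularly at about 1 Hz during waking.
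4. If the ratio sets the marked cells apart better, use it. If D3 does as well, keep that width measure. If neither separates them, rely on histology and firing, or label the cells.

In rat A7, with glass electrodes and a 0.3–3 kHz filter, treat ratios above about 1.7 as long. That cutoff is not independently validated, so look for the gap in your own histogram and try cutting there, blind to the outcome you are studying. If there is no gap, don't force a split. A workable rule is to call a long-spike cell putative noradrenergic, notched or not, when it lies among tyrosine hydroxylase-positive neurons. Slow, regular firing adds support.

The pattern holds in both the compact and loose parts of A7, and across waking and sleep whenever the cells fire. It isn't established for other noradrenergic nuclei, mice, anesthetized animals, or other electrodes and filters, so run the check there before choosing a criterion.

Absolute durations remain right for comparing spike width between groups already defined. When you need certain identity, fill the recorded cell with a tracer, stain it for tyrosine hydroxylase, and keep that answer whatever the ratio.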